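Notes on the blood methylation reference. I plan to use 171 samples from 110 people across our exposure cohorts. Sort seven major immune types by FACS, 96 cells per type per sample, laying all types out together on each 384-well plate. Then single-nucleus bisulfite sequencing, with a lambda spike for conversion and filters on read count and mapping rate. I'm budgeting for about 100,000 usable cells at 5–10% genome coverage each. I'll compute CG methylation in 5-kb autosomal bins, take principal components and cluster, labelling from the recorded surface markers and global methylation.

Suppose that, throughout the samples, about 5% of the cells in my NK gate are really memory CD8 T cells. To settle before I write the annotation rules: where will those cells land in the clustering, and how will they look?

A memory CD8 T cell caught in the NK gate is stained, waits in a tube, passes through the sorter and is lysed. It may internalise receptors or alter transcription along the way, but widespread CG methylation changes generally require days and cell division. Its nucleus therefore reaches bisulfite treatment with its lineage history intact. At 5–10% coverage, individual bins are noisy, but principal components pool information across many thousands of them.

Donor or batch effects could redirect such a cell only if they rivalled the differences between lineages. That is unlikely, because immune lineages differ at many thousands of regions, whereas genotype and exposure generally have smaller effects. All types also share each plate, and conversion is monitored. Some donor structure within a type is plausible, but it should not make a T cell cluster as NK.

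A closer concern is that terminally differentiated CD8 cells and adaptive NK cells share part of their cytotoxic methylation programme. This may blur the boundary for some cells, but the broader T-lineage pattern should separate most of them.

The contaminants should therefore land in the memory CD8 cluster, mixed with correctly sorted cells and probably enriched towards its effector end. With about 14,000 NK-gated cells, there will be roughly 700, or four per sample, spread across donors and plates. They will pass quality filters and carry an NK sort label, with NK-like recorded markers, perhaps near the gate edge. Their global CG methylation will resemble that of memory CD8 cells, below that of naive T cells, although this alone will not reliably distinguish them from NK cells. The rules should name clusters by their majority markers and let cluster membership override an individual cell's gate, retaining a discordance flag. Pooled hypomethylation at CD3 genes and CD8B would support the reassignment.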